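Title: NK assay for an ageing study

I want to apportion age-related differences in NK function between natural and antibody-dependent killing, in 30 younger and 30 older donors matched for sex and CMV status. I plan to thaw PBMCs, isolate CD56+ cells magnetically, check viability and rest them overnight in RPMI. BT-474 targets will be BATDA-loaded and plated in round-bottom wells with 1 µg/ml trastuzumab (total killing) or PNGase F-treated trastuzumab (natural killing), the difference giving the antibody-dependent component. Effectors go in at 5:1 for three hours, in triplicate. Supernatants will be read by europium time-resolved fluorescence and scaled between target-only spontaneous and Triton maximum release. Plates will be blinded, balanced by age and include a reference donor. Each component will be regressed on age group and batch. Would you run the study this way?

The europium signal measures ligand released from damaged targets, whatever caused the damage. Dividing that signal into two kinds of killing therefore depends entirely on the PNGase F-treated antibody being unable to trigger CD16.

Removing the Fc glycan greatly weakens CD16 binding, but digestion of folded IgG can be incomplete. BT-474 cells carry abundant HER2, and 1 µg/ml trastuzumab is far above the concentration needed for half-maximal killing, which is roughly in the low nanograms per millilitre. Even one percent undigested antibody would supply 10 ng/ml of active material. Competition from deglycosylated molecules would blunt its effect, but dense coating also favours weak residual Fc interactions. Since resting NK cells usually kill BT-474 only modestly, this leftover activity could dominate the supposed natural component.

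A donor with no natural killing at all could thus show clear lysis in those wells, and target-only controls would not expose the error. Subtraction would then understate antibody-dependent killing, and an age difference in CD16 function could appear under the wrong heading. Matching HER2 blockade between arms offers little compensation, because growth inhibition should contribute little lysis within three hours.

The effector preparation raises a separate concern. CD56 selection also captures CD56-positive T cells, which often accumulate with age and would lower the true NK-to-target ratio. CMV matching reduces this imbalance without necessarily removing it. By comparison, spontaneous label leakage is measured directly, thawing injury is addressed by the viability check and rest, and plate drift is covered by balancing and the reference donor.

The study should run with two changes. Natural killing should be defined using effectors and targets without antibody, with that value subtracted from the intact trastuzumab wells. Effectors should also be prepared by negative NK selection that removes CD3-positive cells. The risk of misassigning killing is credible enough to recommend the first change with high confidence, although its size is uncertain; confidence that T cell dilution would materially bias the comparison is moderate.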